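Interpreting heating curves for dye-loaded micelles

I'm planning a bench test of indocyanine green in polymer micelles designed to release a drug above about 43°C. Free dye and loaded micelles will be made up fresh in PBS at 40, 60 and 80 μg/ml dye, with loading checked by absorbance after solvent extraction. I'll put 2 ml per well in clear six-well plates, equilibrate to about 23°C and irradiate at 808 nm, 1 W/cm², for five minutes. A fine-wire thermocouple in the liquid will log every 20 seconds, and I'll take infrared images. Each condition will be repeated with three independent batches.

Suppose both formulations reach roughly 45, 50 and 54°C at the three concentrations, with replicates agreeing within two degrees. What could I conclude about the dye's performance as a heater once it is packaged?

You could conclude that packaged dye heats about as well as free dye under these conditions, within your two-degree resolution. All three concentrations pass the 43°C release threshold, although 40 μg/ml does so narrowly.

Could the laser be heating the setup directly? Your liquid is about 2 mm deep, and that much water absorbs roughly 0.5% of 808 nm light, enough for only one or two degrees in five minutes. Clear plastic and a fine immersed wire add little. That background is shared by both formulations and cannot explain rises of 22–31°C that increase with dye concentration. The dye is doing the heating, and encapsulation has preserved its performance.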